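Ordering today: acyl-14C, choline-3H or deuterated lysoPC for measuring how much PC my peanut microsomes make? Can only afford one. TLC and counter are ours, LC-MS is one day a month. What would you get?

Get the acyl-14C lysoPC. I would rank them this way:

1. Acyl-14C counts efficiently, gives same-day results with your own equipment, and shows hydrolysis as a separate fatty acid band.
2. Choline-3H is better if you specifically need to follow the headgroup, or if transfer between two lysoPC molecules is substantial, since that puts two acyl labels in one PC. It counts poorly on silica, though.
3. Deuterated lysoPC is best for identifying PC species, but monthly access makes optimisation slow.

Choose a label in the sn-1 chain. Start with 50 µM each of lysoPC and oleoyl-CoA, about 50,000 dpm and 5 to 20 µg protein in 100 µl for five minutes at 30°C, keeping conversion below 20%.

To reveal transacylation, omit acyl-CoA and match added lysoPC to the measured endogenous pool, correcting for isotope dilution. A large excess may favour hydrolysis, so check a few doses in peanut. Count labelled diacylglycerol too, since it probably comes from new PC.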